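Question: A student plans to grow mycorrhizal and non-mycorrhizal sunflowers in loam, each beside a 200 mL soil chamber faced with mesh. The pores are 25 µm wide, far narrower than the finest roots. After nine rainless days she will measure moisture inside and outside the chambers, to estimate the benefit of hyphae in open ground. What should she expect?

Model answer: Root intrusion is the usual concern, but these pores are too small to permit it.

The subtler issue is that a screen meant to stop one thing may also slow another. The control then underperforms, and whatever reopens the route seems to provide something new.

Here the screen can slow water. Drying loam probably shrinks from the mesh, creating a partial air gap that hyphae appear to cross. She should expect control chambers to lag further behind their surroundings than colonized chambers do. Reading that contrast as an open-ground benefit could count water that would have moved anyway.

She needs two fungus-free references, made by drying saturated cores of her loam, at the same density, with and without mesh. Tensiometers 1.25 cm either side of mid-height, together with the retention curve, let her predict chamber moisture from outside moisture. Controls should agree with the divided cores. If colonized chambers agree with the undivided ones, she has detected no depletion beyond normal soil flow.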